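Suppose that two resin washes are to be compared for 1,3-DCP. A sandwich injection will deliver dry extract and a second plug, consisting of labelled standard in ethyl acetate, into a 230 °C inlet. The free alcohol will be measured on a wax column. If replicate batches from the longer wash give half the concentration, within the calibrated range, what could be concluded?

Two plugs meeting in strong heat suggest a formation step that might be overdriven, giving less product than a gentler setting would. Enamel regrowth behaves that way when an over-rich mineral bath gives disordered deposits, probably by precipitating spontaneously.

In an inlet, the hazard requires a volatile reagent that must stay long enough to react. Co-injected MSTFA probably leaves a hot liner too soon, so chloropropanol silylation can do better near 100 °C. Laboratories differ on this, and users of that method should check it.

Here, however, the second plug contains no reagent. The alcohol is measured unchanged, and the heat has only to vaporize it. Keep the inlet at 230 °C, calculate concentrations from the usual calibration, and conclude, with the uncertainty given by the replicates, that the longer wash leaves about half as much extractable 1,3-DCP.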